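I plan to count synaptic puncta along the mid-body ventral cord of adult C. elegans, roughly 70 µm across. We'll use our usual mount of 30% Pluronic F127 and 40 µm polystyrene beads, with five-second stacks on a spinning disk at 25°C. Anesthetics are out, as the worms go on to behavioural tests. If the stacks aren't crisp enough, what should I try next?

Your animals sit in a narrow space whose height you're treating as settled. Movement near walls often depends steeply on the room available. Fruit flies take less straight paths under a two-millimetre lid than a three-millimetre one, even though both let them walk.

For a worm, that room determines friction against the glass. Yours may look pinned and still slide some 24 µm during a stack. Puncta would smear or appear twice, and you could waste days on the optics.

I would try 30 µm beads next. Light compression can leave adults mobile, whereas flattening them to half their width or slightly below brings movement to about 1–2 µm per five seconds. Keep the suspension at 4°C, finish mounting within two minutes, and press evenly until the coverslip rests on one layer of beads. This hasn't worked equally well everywhere, so compare short movies at both gaps. Stay within ten minutes, which is generally well tolerated, and include unmounted controls in your behavioural tests.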